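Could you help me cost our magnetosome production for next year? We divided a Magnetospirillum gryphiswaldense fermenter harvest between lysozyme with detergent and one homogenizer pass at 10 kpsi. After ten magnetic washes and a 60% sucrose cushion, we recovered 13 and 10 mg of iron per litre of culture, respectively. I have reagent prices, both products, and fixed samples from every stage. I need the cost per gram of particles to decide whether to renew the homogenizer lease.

Your costs depend on how much of that iron is in free particles. Whole cells are magnetic and can persist through your entire purification. Magnetite may account for only 25–45% of their iron, and they retain the remainder, which washes away from lysed cells. The less effective process can therefore look cheaper per gram.

1. Measure lysis first, since everything else depends on it. Apply a permeant DNA stain to the samples from before and after disruption, and count cells by microscopy or flow cytometry. After allowing for dilution, divide the later count by the earlier one to get u.

2. Search both products for whole cells across many low-magnification electron microscopy fields.

3. Calculate each inflation factor as B = 1 + ku/[f(1 − u)]. Let k, the recovery of cells relative to free magnetosomes, span 0–1. Let f, magnetite's share of cellular iron, span 0.25–0.45, remembering that it shifts with growth conditions. If enzymatic lysis were 90%, your 13 mg could represent anything from 9 to 13 mg of free magnetosome iron, which would not establish an advantage.

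4. Test the explanation, because B is a calculated estimate that has not been validated as a correction. Thoroughly disrupt and rewash one aliquot of each product, and only rewash another. Extra iron loss together with disappearing cells supports carryover. Nano-flow cytometry offers a further comparison, but it counts a chain as one particle and misses large aggregates.

5. If cells remain, disrupt and purify again before repeating the iron assay. Cold, pulsed probe sonication for 20 minutes favours complete release, while homogenization suits chain preservation and scale.

6. Once lysis is nearly complete and the products are free of cells, divide iron mass by 0.724 to obtain magnetite mass. Divide each route's cost, including reprocessing, by that mass.

Hold off on cancelling the lease until you have those figures.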